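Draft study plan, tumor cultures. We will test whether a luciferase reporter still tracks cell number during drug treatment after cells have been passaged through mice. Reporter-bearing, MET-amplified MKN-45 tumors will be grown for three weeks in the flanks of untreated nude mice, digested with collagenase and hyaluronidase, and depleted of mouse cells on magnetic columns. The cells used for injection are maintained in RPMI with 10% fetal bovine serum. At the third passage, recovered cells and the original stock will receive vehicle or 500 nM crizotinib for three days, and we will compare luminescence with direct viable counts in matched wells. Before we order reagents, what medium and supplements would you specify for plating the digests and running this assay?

What you are recovering is an established line that already grows in RPMI with serum, after only three weeks in a mouse. The comparison depends on mouse passage being the only meaningful difference between the recovered cells and the stock, so any supplement needs a good reason to be there.

Fresh tumor digests often get a rich primary culture medium containing EGF, FGF and insulin. These cells should not need it, and it could distort the assay. EGF or FGF can signal around inhibited MET and weaken the response to crizotinib, shrinking the change in cell number that you want the reporter to follow. HGF is also unnecessary, because amplified MET signals largely without ligand, though results differ between labs on whether some MET-amplified cells still need it to grow.

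Digestion will cost some viability, but I would expect ample survivors without a ROCK inhibitor or matrix coating. Fibroblast overgrowth is unlikely after column depletion and three passages of a vigorous line. Reporter selection antibiotic is best omitted, since it could remove cells that silenced the construct and hide the very change you are testing for. Serum will bind some crizotinib, but 500 nM should remain active, and binding will be equal in matched medium.

Microbial carryover from the dissection is a more practical risk. So is losing part of the population during handling, because MKN-45 includes loosely attached, living cells that an aspiration step could remove from one readout but not the other.

I would order your usual RPMI 1640 with 2 mM glutamine and 10% fetal bovine serum from a single lot, with no added growth factors, and use it for plating, expansion and the assay in both groups. As precautions, include penicillin at 100 U/mL and streptomycin at 100 µg/mL for both, and retain floating cells at passages and in both readouts. I am very confident this will support recovery and a fair comparison, while whether light output per cell holds steady under crizotinib remains for your experiment to establish.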